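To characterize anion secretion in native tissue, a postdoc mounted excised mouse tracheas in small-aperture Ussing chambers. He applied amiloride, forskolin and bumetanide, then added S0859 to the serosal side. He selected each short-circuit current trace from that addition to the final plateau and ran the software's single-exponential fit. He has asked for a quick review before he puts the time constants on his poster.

These fits may blend two opposing responses. S0859 can briefly raise current before lowering it, which mimics a delay and skews τ. In human bronchial cultures the rise withstands CFTR block and is inhibited by CaCCinh-A01, which suggests, without proving, calcium-activated chloride channels. Mouse tissue needs its own check.

Run matched tracheas with CFTRinh-172 added before forskolin, and compare S0859 with vehicle. Note when any rise ends and where the current settles. Then refit only the later data to I(t) = I∞ + A·exp(−t/τ), with I∞ the final current and A the decaying portion.

Excluding the early window is probably the safest choice here. CaCCinh-A01 is useful only if it removes the transient and spares the cAMP-stimulated current. In mouse trachea it can block that current, and a transient can persist at 30 µM. Subtraction requires a blocked trace that returns to baseline, yet S0859 can still lower tracheal current with the cAmp response gone. Subtracting such a trace would discard genuine inhibition.

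If τ drifts as the window moves later, or the rise spans most of the fall, put plateau inhibition on the poster.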